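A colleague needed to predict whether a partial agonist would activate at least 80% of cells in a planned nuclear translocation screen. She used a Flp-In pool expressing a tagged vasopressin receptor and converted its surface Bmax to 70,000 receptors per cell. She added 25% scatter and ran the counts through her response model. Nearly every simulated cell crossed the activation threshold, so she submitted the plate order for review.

Bmax comes from averaging every cell that survived selection, whether it expresses receptor or not. Even with one integration site, some receptors range from undetectable to abundant, so her prediction rests on unmeasured scatter. Half the cells could carry 140,000 and the others none.

She should rerun with negative fractions f of 0, 0.25 and 0.5, giving expressers a mean of 70,000/(1 − f) and CVs of 35–150%. Since a quarter failing to respond would defeat her target, she should measure surface staining by flow cytometry against parental cells before ordering.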